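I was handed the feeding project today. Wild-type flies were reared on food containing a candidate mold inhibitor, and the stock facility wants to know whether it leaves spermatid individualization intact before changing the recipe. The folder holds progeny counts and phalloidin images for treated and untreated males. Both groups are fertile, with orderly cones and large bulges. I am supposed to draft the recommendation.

Above all, I need transmission electron micrographs of mature cysts. What is in the folder could look the same with something like half the cysts failing, since the remainder would provide sperm and cones can migrate without doing their job. The basis for that concern is slim and comes from genetics, so only sections will tell me whether it applies to an additive.

I will fix both groups at two to four days of age and set the acceptable difference now. I will select central cysts with differentiated, darkened mitochondrial derivatives, using untreated flies to estimate how often that rule picks up unfinished cysts.

My sheet needs one column for enclosure, meaning 64 separately wrapped spermatids, and another for leftover cytoplasm. Both get summarized per male, and both must pass.

If I find no failures in n independent cysts, the 95% upper bound is about 3/n. Getting down to 5% therefore takes 60 cysts, and clustering makes that optimistic, so I will sample more across several males. Today's draft can say only that treated males breed and cone movement appears normal.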